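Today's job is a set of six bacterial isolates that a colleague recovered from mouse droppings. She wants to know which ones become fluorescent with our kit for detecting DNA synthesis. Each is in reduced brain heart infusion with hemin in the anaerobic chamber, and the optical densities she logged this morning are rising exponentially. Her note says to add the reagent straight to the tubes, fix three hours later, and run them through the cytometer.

Is there any reason to change her medium? I would worry if these were cells sitting in fecal supernatant diluted tenfold with buffer. That gives essentially no EdU labeling, probably because replication stalls, and it calls for mixing in an equal volume of broth. But her isolates are in full broth and are demonstrably multiplying. That concern doesn't apply, and I'll do as she asks.

I'll split each culture, give one half 20 µM EdU, and leave both halves anaerobic at 37°C for three hours. I'll record optical density at the start and end. Then I'll fix in 40% ethanol, click both halves with 5 µM far-red azide, wash, and add SYBR Green. For each isolate, the answer is the positive share of DNA-stained cells minus that share in its untreated half.

If one keeps growing but stays dark while others light up, I'll record that it doesn't label under these conditions. Some gut bacteria behave that way, possibly through slow growth or incomplete thymidine salvage, and she will want to know which.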